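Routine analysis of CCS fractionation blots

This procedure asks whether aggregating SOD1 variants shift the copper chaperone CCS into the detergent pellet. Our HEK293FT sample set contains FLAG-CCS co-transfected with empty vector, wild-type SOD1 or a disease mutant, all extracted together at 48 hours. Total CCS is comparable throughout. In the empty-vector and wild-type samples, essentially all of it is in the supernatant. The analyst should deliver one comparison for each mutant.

1. Use the standard pellet readout. It fails for partners that sediment by themselves, such as overexpressed human F50E/G51E SOD1, which rivals A4V in insolubility at 48 hours despite looking diffuse as a fluorescent fusion. Here the same FLAG-CCS construct stays soluble without mutant under matching conditions, so no further qualification is needed.
2. Measure unsaturated CCS bands, because a saturated supernatant band exaggerates the insoluble share.
3. Scale each signal to its whole fraction, because pellets are often loaded more concentrated than supernatants.
4. Divide pellet signal by supernatant signal. This index allows comparison between dishes that yielded different amounts of material.
5. Compare each mutant with the two reference conditions across independent transfections. With so little background, a reproducible increase can be attributed to expression of the mutant.
6. Describe an increase as mutant-dependent insolubility of CCS. That is what the assay measures, whereas residence in the same aggregates is a separate claim requiring its own evidence.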